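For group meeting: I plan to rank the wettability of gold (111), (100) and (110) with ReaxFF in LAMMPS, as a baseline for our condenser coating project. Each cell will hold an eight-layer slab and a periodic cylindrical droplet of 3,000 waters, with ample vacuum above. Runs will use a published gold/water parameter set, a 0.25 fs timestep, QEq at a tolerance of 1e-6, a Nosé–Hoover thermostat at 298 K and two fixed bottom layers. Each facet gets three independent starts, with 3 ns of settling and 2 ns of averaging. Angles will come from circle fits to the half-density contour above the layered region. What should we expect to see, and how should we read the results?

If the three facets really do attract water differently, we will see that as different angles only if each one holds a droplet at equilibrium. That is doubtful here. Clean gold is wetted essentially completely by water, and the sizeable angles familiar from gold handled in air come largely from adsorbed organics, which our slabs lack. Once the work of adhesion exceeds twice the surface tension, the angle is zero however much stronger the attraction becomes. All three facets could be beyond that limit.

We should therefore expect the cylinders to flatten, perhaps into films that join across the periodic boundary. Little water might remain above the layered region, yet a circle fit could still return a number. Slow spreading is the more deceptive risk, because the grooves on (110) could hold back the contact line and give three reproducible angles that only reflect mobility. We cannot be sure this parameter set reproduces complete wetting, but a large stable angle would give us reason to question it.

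A flat film would need questioning too. Could anything in the model produce the result we expect for the wrong reason? QEq equalizes electronegativity across the whole cell and constrains only the total charge, with no penalty on how far charge travels. Gold and water can therefore acquire opposite net charges, although liquid water is an electronic insulator. Their attraction would flatten the droplet and inflate any work of adhesion we calculated. A tight tolerance only converges that error, and all three starts would share it.

We cannot tell its size from the setup, so we will first run about 100 ps on each facet and log the summed charges of the gold and the water. A small charge confined to the interface would let us proceed, ranking only angles that level off. If substantial charge extends through the droplet, we will switch to ACKS2, which penalizes distant transfer, with parameters fitted for that scheme. Until then, neither spreading nor a facet ranking counts as evidence about gold.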